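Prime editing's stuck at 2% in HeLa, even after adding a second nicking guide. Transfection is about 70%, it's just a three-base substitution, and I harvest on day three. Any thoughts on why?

The likeliest cause is mismatch repair. HeLa cells are proficient at it, and a three-base substitution usually makes a heteroduplex that gets removed before the edit becomes permanent, even with a second nick. Cotransfect dominant-negative MLH1 (the PE4 or PE5 setup), starting at about half the mass of your editor plasmid. MLH1 siRNA given a day or two beforehand is an alternative. You can also add silent changes to make a contiguous bubble of four or five mismatches, which often escapes repair, ideally destroying the PAM too.

Next is the pegRNA, especially if you've only tried one. Keep the edit within about ten bases of the nick if possible, and test primer binding sites of 10, 13 and 15 nucleotides against templates extending roughly 7, 10 and 15 beyond the edit. Use an epegRNA to protect the 3' end, avoid C as the first base of the extension, and check for runs of four or more Ts, which terminate U6 transcription. If you can, use a nicking guide that matches only the edited sequence (PE3b). Otherwise, try a few nicks 40 to 90 bases away.

Editor expression and time could also be limiting, since 70% with a small GFP plasmid overstates delivery of a large editor. Use PEmax, select or sort for a marker on the editor plasmid, and take a second harvest on day five or six. Waiting alone is unlikely to rescue 2%.

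The quickest way to separate these is one plate with your current guides in HeLa, with and without MLH1dn, and in HEK293T, where mismatch repair is weak. Include a validated pegRNA, such as a standard HEK3 edit, in each condition. Rescue by MLH1dn points to mismatch repair. If your edit is poor everywhere while the control works, redesign it, changing the spacer if necessary. If both remain poor only in HeLa, work on expression. Read it out by amplicon sequencing, because Sanger traces can't reliably distinguish 2% from background.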